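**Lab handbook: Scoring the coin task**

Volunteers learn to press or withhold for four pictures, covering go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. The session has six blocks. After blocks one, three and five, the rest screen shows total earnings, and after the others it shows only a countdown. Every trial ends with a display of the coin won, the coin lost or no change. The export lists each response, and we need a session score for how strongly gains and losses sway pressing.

1. Check what follows each choice. Blocks that withhold trial outcomes need separate scoring, because pressing can drop mainly for loss cues and enlarge the measured Pavlovian bias. Here every choice has a visible outcome, and only the rest screens differ, so use ordinary pooled scoring.
2. Calculate each volunteer's accuracy in the four conditions across all six blocks. Using every block gives a steadier estimate.
3. Take (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) as the session score. Positive values mean that reward cues favor pressing more than loss cues do.
4. For the group test, fit blockwise accuracy with action × valence × centered block number, including participant random intercepts and estimable slopes. Code nogo and avoid as +0.5 and the others as −0.5, so that the action × valence coefficient estimates the bias at mid-session. Block number allows for changes with practice.
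5. Report all four accuracies beside the score, because different patterns of errors can produce the same total.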